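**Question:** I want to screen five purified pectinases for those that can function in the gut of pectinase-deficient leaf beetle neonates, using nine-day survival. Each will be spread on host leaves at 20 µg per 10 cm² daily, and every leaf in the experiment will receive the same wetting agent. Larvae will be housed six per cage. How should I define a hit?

**Best answer:** The wetting agent is the usual suspect, but it is on every leaf, so it won't distinguish your groups.

What matters is that every candidate adds material whether it works or not. When material alone can move the readout, a threshold set against a blank admits duds. Phosphatase screens on peptide arrays have this trouble, because an inactive mutant can yield plenty of unexplained "hits" relative to buffer.

All your candidates put free protein before larvae that can hardly extract it from leaves. All five could thus beat vehicle without cutting any pectin.

Tiny amounts of protein, boiled enzyme included, partly rescue these neonates, probably by nourishing them. Pair each candidate with an equal mass of its own boiled preparation, checked for inactivity, and include vehicle and mass-matched albumin. Expect the protein controls to sit between vehicle and full rescue. Telling 65% from 90% takes about 40 larvae per group, before allowing for cages and multiple comparisons. Call a hit only when a candidate outperforms both its boiled partner and albumin.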